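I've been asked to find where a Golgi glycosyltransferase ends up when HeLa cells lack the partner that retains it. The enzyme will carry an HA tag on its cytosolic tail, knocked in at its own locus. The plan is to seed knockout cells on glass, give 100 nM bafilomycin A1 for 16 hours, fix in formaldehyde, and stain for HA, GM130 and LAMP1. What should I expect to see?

Overexpression could missort the enzyme, but the knock-in takes care of that. I'm less comfortable with treating a whole cell to stop an event in one compartment. A blocker works wherever it meets its target, and everything it does gets credited to the place we had in mind. Clodronate liposomes put into a mouse's abdomen to kill the macrophages there also drain into the blood and kill those of the liver, so an apparently local effect needn't be local.

My second site is the Golgi, which is acidified by the same pump as lysosomes. Long bafilomycin treatment can preserve a poorly retained protein there, apparently by stopping its exit. So I may well see HA mostly with GM130, though cell lines differ, and I could wrongly decide that the enzyme never reaches lysosomes.

Its location under the drug can't tell me where it normally dies. I'll isolate lysosomes from wild-type and knockout cells without bafilomycin, leaving one set untreated and giving another E64d, leupeptin and pepstatin A for 24 hours. I need both because digestion may leave too little to detect. Then I'll blot for HA with long exposures, normalize to LAMP1, and keep the bottom of the membrane, looking for tail fragments that staining could miss.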